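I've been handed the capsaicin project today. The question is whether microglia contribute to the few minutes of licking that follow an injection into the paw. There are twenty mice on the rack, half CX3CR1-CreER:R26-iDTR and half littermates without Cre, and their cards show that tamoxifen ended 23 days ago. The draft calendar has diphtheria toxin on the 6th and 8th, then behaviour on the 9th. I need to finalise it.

What else will be missing on the 9th? Blood monocytes and skin macrophages should be safe after this long, but the macrophages living in the dorsal root ganglia will be killed with the microglia. They can promote pain themselves, so if licking dropped I couldn't say which loss caused it.

I'll move both the injection and the scoring to the 11th, three days after dosing ends. The ganglia should have their full complement again by then, while the cord stays largely empty of microglia. Even the 10th is too early.

I also need tissue from every mouse I score. I'll stain dorsal horn and lumbar ganglia for Iba1 and paw skin for F4/80, then compare densities with the toxin-treated littermates. I can call the depletion selective only if the cord alone is low. No shape of licking curve can tell me that.

Support for this schedule is slim, and capsaicin is an extension from formalin and bradykinin, so I'll request spare mice to check the time course. My write-up should also say that the returning macrophages may not function normally.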